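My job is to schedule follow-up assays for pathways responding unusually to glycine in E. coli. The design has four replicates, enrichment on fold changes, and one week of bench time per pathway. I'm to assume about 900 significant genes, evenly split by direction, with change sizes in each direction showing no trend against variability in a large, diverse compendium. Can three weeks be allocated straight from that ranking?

The schedule rests on a score that can reflect a gene's habits as well as its response. Such side influences can reorder a comparison, as when fast cells cross a crowded membrane poorly, probably because they clump. In bacterial RNA-seq, plastic genes commonly post the biggest changes and hide constrained pathways, so plasticity gets regressed out before ranking.

That distortion requires change size to climb with variability, though, and in the case I'm planning for, the relation is flat in both directions. Nine hundred genes are plenty to reveal a trend that matters. A regression would have nothing to remove. I'll use the ordinary ranking and give one week each to its top three significant pathways.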